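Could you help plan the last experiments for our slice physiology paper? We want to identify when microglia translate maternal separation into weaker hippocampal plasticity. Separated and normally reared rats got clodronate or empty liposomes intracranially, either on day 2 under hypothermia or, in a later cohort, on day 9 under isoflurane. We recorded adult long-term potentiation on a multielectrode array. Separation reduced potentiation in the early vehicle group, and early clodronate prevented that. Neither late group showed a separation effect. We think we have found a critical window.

Start with your vehicle cohorts. Both underwent separation, so if separation alone weakens potentiation, both should show it. Empty liposomes can alter newborn microglia, and the early injection may have supplied a second challenge that the deficit requires. Clodronate would then be preventing something the experiment partly caused. Support for this idea is limited, and your ages also differ in cohort and anesthetic, so test it directly.

1. Give priority to running uninjected, saline, empty liposome and clodronate arms within each rearing condition. Run both ages concurrently, matching anesthesia where possible.
2. Compute separated minus normally reared potentiation for every arm, age and sex. Estimate interaction contrasts with confidence intervals, accounting for slices sharing an animal and animals sharing a litter.
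3. Attribute the loss to separation alone if it is similar in all three control arms. Its reduction by clodronate then supports microglial involvement. Loss restricted to empty liposomes suggests a vehicle interaction, whereas loss restricted to both injected controls implicates the procedure.
4. About a day after each injection, compare microglial shape between saline and empty liposomes, including the unbranched percentage.
5. Track repopulation at both ages, and examine clodronate's effect in normally reared rats.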